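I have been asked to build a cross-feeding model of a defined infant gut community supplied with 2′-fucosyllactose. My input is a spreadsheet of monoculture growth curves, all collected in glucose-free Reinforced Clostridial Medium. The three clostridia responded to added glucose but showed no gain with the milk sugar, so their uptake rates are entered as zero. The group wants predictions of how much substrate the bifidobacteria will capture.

Those zeros would rule out clostridial competition before I calculated anything. This broth can mask consumption, and a glucose response cannot exclude that. I will mark them undetermined and request parallel 48-hour cultures in the original broth and yeast-Casitone, each with controls and residual sugar measurements. Substrate loss plus extra growth or acid makes a strain a possible competitor, though it proves nothing about the gut. For persistent negatives carrying a GH95 fucosidase, I will check for both a signal peptide and a fucosyllactose transporter, since either would justify more media. Meanwhile, I will model both possibilities.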